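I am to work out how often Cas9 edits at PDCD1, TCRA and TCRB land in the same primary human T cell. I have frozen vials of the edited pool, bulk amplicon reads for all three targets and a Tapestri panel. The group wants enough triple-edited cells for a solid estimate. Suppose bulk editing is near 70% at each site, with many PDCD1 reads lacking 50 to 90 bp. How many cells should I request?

My triple count depends on every site being called properly. At a PDCD1 site rich in long deletions in these cells, Tapestri reports substantially less editing than bulk, with deletions beyond roughly 40 bp scarcer. Missed alleles could make my triples look like doubles, and agreement at TCRA and TCRB wouldn't vouch for PDCD1.

For now I'll pencil in the share of all bulk PDCD1 reads with small indels, an uncalibrated figure. I'll put one pool through both assays, compare each target's indel-length histograms as fractions of all alleles, and base my request on the pilot's single-cell rates.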